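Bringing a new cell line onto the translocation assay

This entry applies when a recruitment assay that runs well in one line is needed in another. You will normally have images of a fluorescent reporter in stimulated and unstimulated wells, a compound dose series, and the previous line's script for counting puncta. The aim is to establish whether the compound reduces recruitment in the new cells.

1. Look at responding control cells first. Many distinct puncta justify counting. If there are only one or two large ones, use intensity and area, because partial inhibition can shrink and dim them without changing their number. A working positive control does not exclude this.
2. Check that size limits admit large clusters, or strong responders will be lost.
3. Sum punctum area per cell to capture shrinkage. Divide mean punctum brightness by mean brightness in the remaining cytoplasm to capture dimming while allowing for expression. Report the share of cells without puncta, since their area is zero and their ratio undefined.
4. Compare control separation using (median₁ − median₂)/√(MAD₁² + MAD₂²), with MAD equal to 1.4826 times the median absolute deviation across wells. Also try a submaximal stimulus, since no measure is proven best everywhere.
5. Recheck timing, because recruitment may be slower.
6. Report every measure across doses and independent plates, with and without stimulus. Check cell number and organelle clustering, because toxicity or rearrangement can mimic inhibition.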